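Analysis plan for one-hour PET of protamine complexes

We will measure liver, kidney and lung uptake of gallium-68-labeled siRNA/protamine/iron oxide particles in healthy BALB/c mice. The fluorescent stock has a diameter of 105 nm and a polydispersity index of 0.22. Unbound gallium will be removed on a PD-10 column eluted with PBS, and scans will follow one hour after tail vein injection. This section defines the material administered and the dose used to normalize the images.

The administered material will be the column pool after passage through a sterile 0.22 µm PVDF membrane. Elution in PBS can turn some electrostatic complexes into micron-scale aggregates, so direct injection could exaggerate lung uptake despite a uniform stock and clean thin-layer chromatography.

We will collect about 1 mL from the overlapping fluorescence and activity peaks and filter it, budgeting for approximately 80% recovery. All dose figures will come from this filtrate. Its fluorescence will be converted to concentration with a standard curve of the same particles. Each mouse's volume will be its mass multiplied by the dose per kilogram, divided by that concentration, provided the volume is allowable and active enough to image. Images will be normalized to the decay-corrected activity actually injected.

Beforehand, a mock preparation with stable gallium will be sized after labeling, desalting and filtering. Proceeding requires a main population comfortably smaller than the pores, a single final peak with polydispersity under about 0.3, and free siRNA on agarose only after heparin treatment. We will also measure recovery, since evidence across carriers is sparse and the imaging benefit is inferred.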